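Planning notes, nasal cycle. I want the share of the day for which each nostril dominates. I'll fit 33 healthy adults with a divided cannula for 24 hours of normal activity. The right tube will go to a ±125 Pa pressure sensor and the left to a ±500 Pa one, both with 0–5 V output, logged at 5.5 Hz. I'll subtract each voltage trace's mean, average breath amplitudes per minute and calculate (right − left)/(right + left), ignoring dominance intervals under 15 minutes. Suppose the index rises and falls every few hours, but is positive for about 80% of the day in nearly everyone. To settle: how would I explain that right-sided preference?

Before reaching for physiology, I need to check that the two voltages mean the same thing. The right sensor spreads 250 Pa across 5 V, giving 20 mV/Pa. The left spreads 1,000 Pa across 5 V, giving 5 mV/Pa. Subtracting each mean removes the offset but leaves that fourfold difference in gain.

With equal pressures in both nostrils, my index would be (4 − 1)/(4 + 1), or +0.6. It only turns negative when the left pressure amplitude exceeds four times the right. A symmetrical cycle would therefore still rise and fall every few hours, but would cross zero only during the strongest left-sided phases. That could easily give 80% right dominance. Cannula placement should vary between people, whereas this bias points the same way in everyone, just as the result does. The 15-minute rule could make it worse by discarding brief negative dips.

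I should convert both traces to pascals before calculating the index, which amounts to multiplying the left voltage amplitudes by four, and then redo the dominance intervals. Better still, I can use matched sensors, calibrate them against a common pressure and swap sides in half the participants.

I would explain the apparent preference by the mismatched sensors. The alternation is real, but the 80% is no evidence of a biological right bias, and the corrected shares will move towards, and may well be near, half the day each.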